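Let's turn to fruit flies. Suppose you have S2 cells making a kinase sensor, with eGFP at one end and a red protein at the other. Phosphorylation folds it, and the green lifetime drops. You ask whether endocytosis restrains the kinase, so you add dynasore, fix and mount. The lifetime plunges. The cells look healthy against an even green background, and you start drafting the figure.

That green background is what a microscopist would spot. Why should empty mountant shine? Dynasore itself fluoresces, and rinsing may leave it behind. Its short-lived emission reads as a folded sensor. Normalising to treated donor-only cells won't rescue you, because dimmer cells get proportionally more drug light. So first mount untransfected cells with and without dynasore, and compare raw counts. Then excite the donor with polarised light: real FRET lowers acceptor anisotropy, whereas immobilised dye can raise it. If the drug contributes appreciably, knock down dynamin instead.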